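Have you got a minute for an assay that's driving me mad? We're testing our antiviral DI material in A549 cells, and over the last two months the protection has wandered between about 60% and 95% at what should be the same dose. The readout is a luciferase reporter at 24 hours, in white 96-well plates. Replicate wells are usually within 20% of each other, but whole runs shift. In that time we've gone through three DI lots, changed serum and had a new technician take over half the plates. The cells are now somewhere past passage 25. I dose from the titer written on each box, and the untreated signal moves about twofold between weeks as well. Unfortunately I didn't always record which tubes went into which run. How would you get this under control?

My best bet is the DI lots, since box titers are a poor guide to protective activity. Next comes variation in the challenge or cells, which your shifting untreated signal suggests, then serum and handling. The old records probably can't separate these, so run one bridging experiment.

Test all three lots as dilution series on the same plates, using current and freshly thawed cells, with both operators and one challenge stock. Whichever factor shifts the curves is your lead. If none does, compare the sera, if any old serum remains.

If the lots differ and were grown without helper virus in complementing cells, ask about their production MOI. Those cells make the DI segment dispensable, so at very low MOI, particles lacking it may accumulate, adding titer without interfering. Check by RT-qPCR whether weak lots have less DI RNA relative to two essential segments.

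Then tighten the routine:

- Choose one DI lot as a reference, freeze single-use aliquots and include it on every plate. Report potency relative to its EC50, because single-dose protection is very sensitive to assay strength.
- Retiter and aliquot the challenge stock, and confirm the signal is in the linear range.
- Test for mycoplasma, bank early-passage cells, and fix the passage window, seeding density and serum lot.
- Standardize the interval between DI and challenge, bring luciferase reagent to room temperature, and fill edge wells with buffer.
- Record tube IDs, passage and operator on each plate map.

Include uninfected, untreated and control drug wells every time. After about five stable runs, set acceptance limits from them and repeat any plate that falls outside.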